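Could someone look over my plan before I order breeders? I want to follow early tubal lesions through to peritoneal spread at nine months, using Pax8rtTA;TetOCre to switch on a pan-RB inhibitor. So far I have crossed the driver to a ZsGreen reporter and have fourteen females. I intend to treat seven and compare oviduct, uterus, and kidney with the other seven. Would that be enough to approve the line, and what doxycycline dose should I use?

Two weeks at 2 mg/mL in the water will induce the oviduct, but the more important change is to collect thymus, especially from your seven untreated females. Add ovary too. Pick organs by asking where the planned mutation could cause disease, in addition to where the promoter works.

Your three organs could all pass while thymic epithelium recombines with no drug at all. With all three RB proteins inhibited, that epithelium proliferates, and the resulting chest mass can be fatal in a couple of months. Reducing the dose will not help, since the leak needs no doxycycline.

Cut thymic sections, co-stain for keratin or EpCAM, and determine what share of the epithelium is ZsGreen-positive. A whole-organ readout would bury the signal among thymocytes, and normal thymus size in a reporter mouse tells you little. The published evidence is slim, which makes your own count valuable.

If you see labeling, pilot the inhibitor genotype both treated and untreated. Monitor breathing, and compare thymic weight and histology with Cre-negative littermates. Should overgrowth appear, earlier endpoints still suit early lesions. For peritoneal spread, validate an Ovgp1-based driver or graft organoids recombined in culture into the ovarian fat pad.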